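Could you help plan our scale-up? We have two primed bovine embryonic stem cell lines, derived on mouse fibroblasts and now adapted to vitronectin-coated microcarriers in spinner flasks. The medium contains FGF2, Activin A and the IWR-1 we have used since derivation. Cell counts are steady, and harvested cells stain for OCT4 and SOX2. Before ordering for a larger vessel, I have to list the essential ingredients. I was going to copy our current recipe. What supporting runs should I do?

Retest IWR-1 before calling it essential. It is needed on feeders, probably because they supply WNT, but your spinners have none. On vitronectin with FGF2 and Activin A, bovine cells can hold both markers without it for at least four passages. Success in complete medium cannot reveal that. Findings elsewhere are mixed, and stirred culture could alter signaling, so check in your own vessels.

1. Fix the base as N2B27 with 1% low-fatty-acid bovine serum albumin, 20 ng/mL FGF2 and 20 ng/mL Activin A. Use 10 µM Y-27632 at seeding.
2. Run four small spinners per line, containing 2.5 µM IWR-1, vehicle only, 3 µM CHIR99021, or both drugs. CHIR99021 activates WNT and tells you whether the cells can still respond. Match solvent, density and stirring.
3. Withdraw IWR-1 from a feeder plate in parallel. It should lose the markers, showing that your assay detects failure.
4. Passage every three to four days for four to five passages, since an early sample could miss gradual loss. Then compare yields and OCT4 and SOX2 staining.
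5. Read the spinners together. I expect only CHIR99021 alone to abolish the markers, meaning that the cells remain WNT-sensitive but normally encounter too little to need protection. If the vehicle arm declines too, keep IWR-1 and look for surviving fibroblasts or WNT from the stem cells themselves.
6. Remove each growth factor separately. Expect death after about two passages without FGF2 and differentiation without Activin A. TGFβ1 at 3 ng/mL will not substitute for Activin A.
7. Before dropping IWR-1 from production, confirm stability past 30 passages, a normal karyotype and differentiation capacity without it. Support for omission so far covers only short-term growth and staining.

Keep the inhibitor for new derivations and any stocks on feeders, and repeat the comparison whenever the culture environment changes.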